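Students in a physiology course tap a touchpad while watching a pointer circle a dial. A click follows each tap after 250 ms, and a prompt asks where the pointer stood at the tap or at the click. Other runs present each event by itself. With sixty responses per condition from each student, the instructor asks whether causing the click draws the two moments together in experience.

Begin with one trial, measured in milliseconds from the tap. It yields signals A ~ Normal(bA, vA) and O ~ Normal(250 + bO, vO), with parameters fixed by that student's single-event runs. Three things can follow.

First, the requested signal is reported unchanged, giving null densities fA and fO.

Second, the signals are swapped with probability p. Tap reports follow (1 − p)fA + p·fO, and click reports follow (1 − p)fO + p·fA. Taking expectations gives inward shifts of p(250 + bO − bA), so 4% swaps produce about 10 ms each.

Third, the student infers causation. Write D = O − A, V = vA + vO + 10², and L for the Normal(0, V) density at D. Bayes' rule turns prior c into q = cL/[cL + (1 − c)/T], conventionally with T = 250. Integration yields A + D·vA/V and O − D·vO/V, either chosen with probability q or weighted by q against the raw signals.

Both swapping and inference move means inward, so only distributions can separate them. Keep every report, approximate inference likelihoods with 100,000 simulated pairs, and maximize each model's likelihood per student. AIC differences below 2.5 are ties. Confirm by simulation that sixty trials recover the models, then present p, best-fit counts, and class results including and excluding swappers, as planned in advance.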